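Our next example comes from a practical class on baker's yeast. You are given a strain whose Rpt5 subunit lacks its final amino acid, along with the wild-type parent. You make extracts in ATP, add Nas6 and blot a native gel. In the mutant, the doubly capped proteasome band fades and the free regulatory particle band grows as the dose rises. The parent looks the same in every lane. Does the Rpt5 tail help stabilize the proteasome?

The customary test is to trim one residue and look for destabilization, and its flaw is that a tail can keep contributing after the trim. That happens with Rpt2, where you must remove the entire three-residue HbYX motif to see Nas6 sensitivity. But look at which subunit you have. For Rpt5, one residue is enough, and your particles have visibly come apart. There is no negative result to explain. Keep this allele, compare each treated lane with its untreated partner, and conclude that the tail supports the interface.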